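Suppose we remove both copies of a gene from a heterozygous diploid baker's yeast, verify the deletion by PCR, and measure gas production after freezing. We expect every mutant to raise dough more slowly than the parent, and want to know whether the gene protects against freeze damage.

Blaming the gene assumes an otherwise unchanged background, which deletion PCR cannot establish. At *KSR1* in SC5314-derived *Candida albicans*, all recovered nulls can lose heterozygosity across most of the chromosome, so check here.

Assuming sequencing samples homologs equally, alternate reads / total reads approximates alternate copies / total copies. Heterozygous sites therefore give 1/2, while losing either allele gives 0 or 1. A long run of such shifts means many genotypes changed along with the gene, confounding both survival and gas production.

Therefore, sequence mutants and parent together, and judge freeze protection using mutants that remain near 1/2.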